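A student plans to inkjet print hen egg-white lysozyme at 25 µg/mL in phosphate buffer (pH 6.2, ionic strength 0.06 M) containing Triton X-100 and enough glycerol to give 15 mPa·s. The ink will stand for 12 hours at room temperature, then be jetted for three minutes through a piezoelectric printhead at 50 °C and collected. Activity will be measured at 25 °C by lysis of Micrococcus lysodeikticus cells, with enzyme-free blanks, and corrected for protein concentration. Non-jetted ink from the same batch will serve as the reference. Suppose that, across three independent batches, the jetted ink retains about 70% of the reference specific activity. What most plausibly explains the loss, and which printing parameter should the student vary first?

A piezoelectric printhead ejects ink by rapidly deforming a chamber wall. Each pulse compresses and decompresses the liquid, forces it through a narrow nozzle at high shear, and creates fresh air–liquid surface. The drive voltage and pulse rise time set how violent these events are. The head is warmed only to lower the viscosity, and nothing is boiled.

Lysozyme is a compact protein with four disulfide bonds, and near pH 6 it unfolds at roughly 70–75 °C. The 50 °C head is an obvious suspect, since only the jetted sample experiences it. However, it is some 20 degrees below that transition, the exposure lasts minutes, and glycerol stabilizes the folded form. Heating alone is very unlikely to destroy 30% of the activity.

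The design accounts for the other simple explanations. Both samples share the 12-hour stand and the same additives, and both are assayed at 25 °C. Correcting for protein concentration removes the effects of evaporation or of enzyme left on the tubing. The result therefore means that the recovered protein is less active, and its recurrence in three batches argues against a chance mishap.

The most plausible cause is the jetting itself, with some enzyme unfolding or aggregating under repeated pressure pulses and exposure to newly formed interfaces. Triton should reduce interfacial damage, but it may not cover surfaces created within microseconds. These data cannot identify the exact mechanism, and shear alone is a weak candidate for so small and stable a protein.

The student should vary the drive voltage first, within the range that gives stable drops, while holding pulse timing, frequency, temperature and ink composition constant. If jetting stress is responsible, specific activity should recover as the voltage falls. Lengthening the pulse rise time would be the next adjustment.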